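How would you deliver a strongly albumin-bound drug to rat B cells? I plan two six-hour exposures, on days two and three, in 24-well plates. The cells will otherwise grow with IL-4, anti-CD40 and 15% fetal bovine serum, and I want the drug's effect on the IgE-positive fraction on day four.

Avoiding albumin means taking out serum, and a component removed for one reason often has a second job. Diluting the acid in a yeast fermentation medium also shrinks its ammonium reserve, which is possibly why the secreted product then gets degraded. Your cells could similarly lose support for switching, making IgE read low before the drug does anything.

In mouse cultures, serum glucocorticoids sustain IgE switching, and two such gaps reduce it while sparing IgG1. For rat cells that is only a suspicion. Pilot serum-free exposures containing the stimuli, with and without 100 ng/mL corticosterone, beside equally washed cells kept in serum. If rats behave like mice, IgE should drop only in the unsupplemented group. If so, include this protein-free supplement in both drug and vehicle exposures.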